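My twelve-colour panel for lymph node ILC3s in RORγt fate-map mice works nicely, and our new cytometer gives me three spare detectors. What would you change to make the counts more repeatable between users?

I'd keep the working panel and use the spare detectors to make the gates less subjective.

1. Give TCRβ and TCRγδ their own shared channel, and CD5 another. Essentially all αβ T cells are fate-mapped, so small differences in the lineage gate can greatly change ILC3 counts. CD5 stays high on T cells that have downregulated CD3 and TCR, so check how much of your gate is CD5+ and exclude those cells, using an FMO to set the boundary.
2. Use the third for CCR6 if it's missing, since most lymph node ILC3s express it. RORγt is better if you need to exclude ex-ILC3s, but requires fixation that preserves your reporter.
3. Add counting beads just before acquisition, and standardise which nodes are taken and how they're digested.
4. Share one gating template and bead-based instrument settings, and retitrate on the new machine.

Then have everyone stain and analyse one split sample, and also gate the same file, to separate handling differences from gating differences.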